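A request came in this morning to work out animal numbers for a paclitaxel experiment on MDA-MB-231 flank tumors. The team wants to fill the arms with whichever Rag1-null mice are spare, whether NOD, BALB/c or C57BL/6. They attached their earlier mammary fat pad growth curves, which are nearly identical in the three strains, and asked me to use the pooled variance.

I can't carry a fat pad null over to the flank. Strains that match in the pad can diverge subcutaneously, so this pooled variance could leave us underpowered. Neither location reveals everything, as a host stromal gene can show its effect only in the pad. The evidence is modest, so I'll request a pilot randomizing each strain between both sites, with sex, age and dose matched. I'll test strain by site on log volume, then calculate numbers from the flank variance, using one strain or randomizing treatment within strains.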